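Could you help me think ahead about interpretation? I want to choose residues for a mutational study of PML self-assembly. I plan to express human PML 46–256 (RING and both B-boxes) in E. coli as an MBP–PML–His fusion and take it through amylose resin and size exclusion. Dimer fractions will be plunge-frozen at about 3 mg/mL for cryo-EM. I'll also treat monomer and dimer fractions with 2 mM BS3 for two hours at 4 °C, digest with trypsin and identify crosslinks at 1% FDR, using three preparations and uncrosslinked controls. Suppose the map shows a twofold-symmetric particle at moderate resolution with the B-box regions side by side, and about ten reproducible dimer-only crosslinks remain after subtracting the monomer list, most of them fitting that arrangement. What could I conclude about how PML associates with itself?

Suppose the chosen mutations later failed to affect PML assembly, although the map and crosslinks had looked sound. One step invisible to the controls would be the fusion itself, since every preparation carries MBP. To create the dimer, MBP would have to supply substantial binding energy or force the PML segments together. It is, however, a well-behaved monomer, whereas RING and B-box domains commonly self-associate. A map in which the B-boxes form the contact, supported by PML–PML crosslinks, makes a tag-driven dimer unlikely. Extensive MBP density at the interface would be the reason to reconsider.

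A second route is crosslink assignment. The subunits have identical sequences, so a dimer-only link could lie within one chain, unless it joins overlapping peptides or a residue to itself. BS3 also permits Cα separations of roughly 30 Å, which is generous for such small domains. Several links may therefore be uninformative, but overturning the arrangement would require the independently derived map to be misread too. Links too long to fit within one subunit deserve the most weight.

The more relevant limit is that residue 256 leaves out most of the coiled coil. TRIM coiled coils generally form antiparallel dimers that hold the B-boxes apart, so this contact could act between dimers in full-length PML. That would change its place in the assembly while leaving it worth mutating.

The reasonable conclusion is that PML 46–256 can form a twofold-symmetric dimer, most likely through its own B-box regions. The data identify a candidate surface, without establishing individual side-chain contacts or its necessity for nuclear bodies. Choose conserved residues facing the partner, avoiding zinc ligands and the domain cores. Test for loss of dimer by size exclusion at matched concentration, confirm folding, and then examine full-length mutants in PML-null cells.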